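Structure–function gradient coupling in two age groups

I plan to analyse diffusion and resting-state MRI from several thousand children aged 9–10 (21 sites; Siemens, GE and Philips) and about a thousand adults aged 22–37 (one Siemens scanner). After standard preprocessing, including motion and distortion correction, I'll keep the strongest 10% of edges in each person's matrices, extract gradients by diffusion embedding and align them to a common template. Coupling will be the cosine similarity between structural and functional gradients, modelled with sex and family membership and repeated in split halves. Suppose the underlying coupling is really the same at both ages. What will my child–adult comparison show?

Equal underlying coupling gives equal measured coupling only if both groups are measured with similar fidelity. Cosine similarity between two estimated gradients shrinks as independent noise in either increases, so poorer data shift the group mean as well as widening its spread. As a rough illustration, true coupling of 0.60 would appear as 0.48 with reliabilities of 0.8 in both modalities, but as 0.36 with reliabilities of 0.6.

The first risk is that age is completely confounded with acquisition. The adults come from one scanner, and the children from many others across three vendors. Differences in resolution, diffusion sampling, signal quality and scan length alter which edges reach the strongest 10%. Thresholding equalises density without equalising accuracy, and template alignment cannot restore lost information. With thousands of participants, a shift of roughly a tenth of a standard deviation would be significant, and acquisition effects could easily exceed that.

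The second risk is motion, which is typically considerably greater at ages 9–10. Correction realigns images but leaves distance-dependent artefacts in functional connectivity and impaired recovery of long tracts. This will probably lower coupling overall, although a bias towards short connections in both modalities could raise it locally. Adjusting for sex and family addresses neither problem, and both split halves inherit the same bias.

The comparison will therefore most likely show a significant, reproducible difference despite identical biology, probably with lower coupling in children and with the size varying by network and site. It should be reported as a cohort difference. Matching motion and usable scan time, restricting children to Siemens sites and estimating reliability in each cohort would show how fragile it is. Site harmonisation cannot separate age from scanner when no scanner covers both ages, so a developmental claim needs both ages scanned under one protocol, or longitudinal data, with motion controlled.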